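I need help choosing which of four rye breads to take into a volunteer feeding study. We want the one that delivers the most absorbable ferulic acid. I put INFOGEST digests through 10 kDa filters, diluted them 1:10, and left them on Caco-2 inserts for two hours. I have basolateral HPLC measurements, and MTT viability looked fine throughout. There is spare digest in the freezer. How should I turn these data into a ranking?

Your 10 kDa filtrates can make monolayers leak despite normal MTT, so the ranking could reward barrier damage. Repeat with 3 kDa filtrates at 1:10, checking ferulic acid recovery and including digested water and medium-only controls. Measure electrical resistance around the exposure and calculate 100 × (treated after / treated before) / (control after / control before). Rank transport only once this value and viability reach 80% of control, diluting all breads further if necessary. Other laboratories' findings are mixed, so validate each bread, especially before trying 1:5.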